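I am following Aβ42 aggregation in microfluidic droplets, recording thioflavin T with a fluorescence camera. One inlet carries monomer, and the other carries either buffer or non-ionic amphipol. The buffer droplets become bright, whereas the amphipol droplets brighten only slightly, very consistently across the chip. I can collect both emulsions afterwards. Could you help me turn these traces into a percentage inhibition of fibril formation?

Collect the emulsions and look for fibrils before calculating anything. Your camera, like a plate reader, detects only fibrils that the dye can bind. Aβ42 can fibrillate extensively in this amphipol while staying dim, possibly because polymer covers the binding sites. Every droplet would share that error. The evidence is qualitative and comes from bulk solution at pH 9, so test your conditions as follows.

1. Take account of your mixing order. You add polymer to monomer, which makes even slight brightening suspect. For comparison, form oligomers in dodecyl phosphocholine, add the same amount of amphipol, and remove detergent with adsorbent beads. That route should avoid fibrils while looking almost equally dark.

2. Make electron microscopy the deciding test. Once the controls have fibrillated, recover the aqueous phase from equally aged emulsions in the same way. Dilute to about 15 μM if needed, adsorb for one minute onto glow-discharged carbon grids, and stain with 0.75% uranyl formate. Compare fibril abundance over several fields, watching for attached particles.

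3. Image material from polymer-only droplets too. Empty amphipol and trapped oligomers can both resemble 5 nm spheres. If you image oligomers still in detergent, remember that staining dilutes it and may distort them.

4. Match the images to the traces. Many fibrils from dim droplets mean that the dye is under-reporting. An absence of fibrils supports suppression, in which case identify the soluble material by size exclusion chromatography plus NMR or limited proteolysis.

5. Obtain your number without dye. Pool enough material to pellet the aggregates, then calculate the sedimented fraction for each condition as 1 − (supernatant concentration / total concentration). You could also add amphipol to mature fibrils to look for signal loss, although unchanged brightness leaves coating during growth possible.

For now, describe your result as reduced droplet fluorescence.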